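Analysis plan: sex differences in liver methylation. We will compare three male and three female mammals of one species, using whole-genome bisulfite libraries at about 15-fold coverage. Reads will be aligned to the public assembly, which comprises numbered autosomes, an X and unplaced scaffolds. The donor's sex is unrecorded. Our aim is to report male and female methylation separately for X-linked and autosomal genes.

Chromosome labels will be provisional until checked against local DNA depth. An assembly without a listed Y can carry megabases of male-only sequence under other names. Tree shrew TS_3.0 has such a block on its X, likely misassembled Y, even though the chromosome overall has about double the depth in females.

The check will precede coverage filtering, because requiring reads in both sexes would erase the evidence. We will count reads in windows, zeros included, scale each animal to its autosomes, and calculate female depth divided by male depth. Methylation fractions play no part in this calculation.

Ratios around two will support X-specific linkage, and ratios around one autosomal or pseudoautosomal linkage. Windows under about 0.3 will be candidate Y. This threshold works for conventionally sequenced scaffolds and serves as our initial setting for bisulfite windows. Exceeding it does not rule out Y, since X or repeat reads can mismap.

Candidates will undergo male-specific PCR with primers that distinguish similar X copies. Misplaced blocks and their genes will be omitted from both the X and autosomal summaries.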